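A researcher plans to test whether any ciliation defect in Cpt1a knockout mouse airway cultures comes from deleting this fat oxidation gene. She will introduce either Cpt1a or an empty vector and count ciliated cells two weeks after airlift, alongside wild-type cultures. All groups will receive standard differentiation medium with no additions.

**When can a rescue mislead?** Acetate or citrate at 5 mM suppresses mouse airway differentiation markers despite pH adjustment, so failure cannot exclude acetyl-CoA shortage.

**What would those supplements require?** Since labs' findings differ, test each alone before measuring metabolites, trying less if it suppresses markers. Separately restrict cytosolic acetyl-CoA production, verifying depletion and trying knockdown or BMS-303141 before trusting unchanged ciliation.

**Does she need those steps?** No. She adds neither supplement and asks only whether the deletion is responsible. She should compare Cpt1a with empty vector as planned.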